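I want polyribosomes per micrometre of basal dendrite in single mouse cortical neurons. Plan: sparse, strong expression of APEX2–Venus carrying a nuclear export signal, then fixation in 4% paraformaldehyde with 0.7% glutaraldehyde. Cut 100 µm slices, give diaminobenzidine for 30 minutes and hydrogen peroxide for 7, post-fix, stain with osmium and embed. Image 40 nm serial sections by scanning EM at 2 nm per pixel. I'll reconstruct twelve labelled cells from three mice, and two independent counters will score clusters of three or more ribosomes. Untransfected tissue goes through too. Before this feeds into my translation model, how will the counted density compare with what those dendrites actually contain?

The count depends on seeing ribosomes as dark particles, roughly 20–25 nm across, against pale cytosol. At 2 nm per pixel each spans ten or so pixels, so sampling is adequate if that contrast survives.

However, the nuclear export signal puts APEX2 throughout the cytosol, exactly where the ribosomes sit. With strong expression and seven minutes of peroxide, diaminobenzidine polymer will be deposited around and between them, and osmium will turn it into a dense, granular fill. The darkness that makes a dendrite easy to trace therefore removes the background needed to see its ribosomes. Mitochondria and larger membrane compartments may remain recognisable because the label stays outside them, but small cytosolic particles will largely disappear.

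Requiring three ribosomes per cluster compounds the loss, since a partly hidden cluster drops below threshold. Some grains of precipitate may be mistaken for ribosomes, but these add false counts without recovering real ones. Both counters will face the same masking, so their agreement won't establish accuracy. The untransfected tissue should reveal the problem by showing clear polyribosomes in comparable dendrites. It won't supply a dependable correction factor, because masking will vary with expression and depth in the slice.

The label needs to leave the cytosol clear. I could target APEX2 to the mitochondrial matrix and trace the marked dendrites through serial sections, or identify cells by Venus fluorescence and relocate them in the EM without diaminobenzidine. In one pilot block, I'd confirm that ribosomes are as distinct in marked dendrites as in their neighbours.

As planned, the counted density will fall well below the true density, and heavily labelled dendrites may be unscorable. I should change the label before collecting numbers for the model.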